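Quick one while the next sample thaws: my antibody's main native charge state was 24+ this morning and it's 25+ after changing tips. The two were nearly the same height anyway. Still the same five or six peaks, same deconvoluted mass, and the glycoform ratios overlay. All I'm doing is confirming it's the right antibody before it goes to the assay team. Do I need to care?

No, that's normal. Small differences in tip opening and position nudge the charge distribution, and when two peaks are nearly the same height, that's enough to swap which is tallest. The deconvoluted mass and glycoform pattern are what matter for your identity check, and neither has changed. As long as that mass matches the expected value for this antibody, send it to the assay team and carry on with the next sample.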